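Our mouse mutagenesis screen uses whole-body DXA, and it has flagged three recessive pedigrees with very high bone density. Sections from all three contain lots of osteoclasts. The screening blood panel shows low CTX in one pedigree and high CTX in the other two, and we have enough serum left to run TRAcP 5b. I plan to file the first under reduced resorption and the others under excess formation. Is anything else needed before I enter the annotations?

**Best answer:** Yes, all three pedigrees need a direct resorption assay. Mice whose osteoclasts barely work can have two to three times the normal CTX, probably because their enlarged bone surface carries so many cells. Your two high readings could therefore also come from resorption mutants.

The leftover serum won't settle it. A trafficking defect can reduce TRAP secretion along with resorption, so CTX divided by TRAcP 5b may still look normal or high. That ratio is unproven here and counts only as support.

1. Scan each pedigree by microCT. Where bone fills the marrow cavity, use spleen precursors from both mutants and littermates. Take about six mice per genotype, and do it early, since severe mutants may die by three to four weeks.
2. Plate one million splenocytes per well in 24-well plates with 25 ng/ml M-CSF and 50 ng/ml RANKL. Feed every other day for seven days on a mineral coating.
3. Run longer cultures on bone slices and measure CTX in their medium, because coatings don't test collagen digestion.
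4. Count multinucleated TRAP-positive cells in parallel wells. Clear the assay wells with 10% bleach and measure resorbed area.
5. Divide resorption by cell count for each mouse. Compare the confidence interval of the mutant/wild-type ratio with a margin set in advance from wild-type variability.

If osteoclasts form and the interval falls below the margin, annotate defective resorption regardless of the blood panel. If it falls above the margin on bone, the cells are intrinsically functional, but a formation annotation still needs evidence such as calcein labeling. If it straddles the margin, add mice.

Poor osteoclast formation points to a differentiation problem, and normal cultures cannot exclude a defect imposed by the animal's environment. Should you see thick osteoid or cupped metaphyses, check calcium, parathyroid hormone and gastric pH for accompanying rickets.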